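A large bound peak on a boronate column is easily misread as proof that much of a protein carries sugar. With an acidic protein, however, the customary high-salt buffer can retain sugar-free molecules too, possibly by weakening the electrical repulsion that keeps them off the column.

A small drug response in a vesicle-budding assay may also mislead. The buffer's plentiful acetate binds the coat-protein pocket that the drug targets, and possibly masks its effect. Both readings may owe something to a component that is influential simply because there is so much of it.

**Exercise**

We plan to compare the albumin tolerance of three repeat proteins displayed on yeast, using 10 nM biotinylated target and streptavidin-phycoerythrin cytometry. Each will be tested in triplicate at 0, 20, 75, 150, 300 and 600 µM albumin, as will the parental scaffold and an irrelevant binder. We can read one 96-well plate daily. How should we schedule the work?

**Solution**

Ninety wells would fit in one day, but that count assumes that the most abundant protein leaves the readout alone. Like the salt and acetate, albumin may move the baseline, although here it cannot be diluted away or replaced. In staphylococcal display, it can enhance staining of binders only, by an unknown route. Should yeast do likewise, a partly inhibited candidate could look fully tolerant in every replicate.

Neither negative control would expose this. Add an unrelated binder of the same target, without albumin affinity, at every concentration. Six strains, six concentrations and three replicates require 108 wells. Spread them over two days in complete 36-well replicates, so that each candidate is judged against a full reference curve from its own plate.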